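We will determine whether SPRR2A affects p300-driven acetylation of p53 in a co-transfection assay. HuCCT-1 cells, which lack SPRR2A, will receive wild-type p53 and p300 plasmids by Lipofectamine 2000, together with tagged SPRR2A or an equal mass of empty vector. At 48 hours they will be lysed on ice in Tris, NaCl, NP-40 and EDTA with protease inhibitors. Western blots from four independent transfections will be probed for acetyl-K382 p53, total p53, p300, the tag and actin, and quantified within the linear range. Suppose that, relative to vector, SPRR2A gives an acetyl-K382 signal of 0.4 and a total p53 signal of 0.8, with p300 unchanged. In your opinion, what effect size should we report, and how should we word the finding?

Report a roughly 50% reduction in K382 acetylation relative to total p53, since 0.4/0.8 = 0.5. Suitable wording is: "In HuCCT-1 cells co-transfected with p53 and p300, SPRR2A approximately halved p53 K382 acetylation, normalised to total p53, without changing p300 abundance." Calculate the ratio for each of the four transfections and give the mean and confidence interval.

The raw 60% drop overstates the effect because total p53 also fell by 20%. Overexpression would matter for a claim about endogenous proteins, but your question concerns p300-driven acetylation in a co-transfection assay. Both arms receive the same p53 and p300 plasmids, and the wording names that setting, so the finding stands.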